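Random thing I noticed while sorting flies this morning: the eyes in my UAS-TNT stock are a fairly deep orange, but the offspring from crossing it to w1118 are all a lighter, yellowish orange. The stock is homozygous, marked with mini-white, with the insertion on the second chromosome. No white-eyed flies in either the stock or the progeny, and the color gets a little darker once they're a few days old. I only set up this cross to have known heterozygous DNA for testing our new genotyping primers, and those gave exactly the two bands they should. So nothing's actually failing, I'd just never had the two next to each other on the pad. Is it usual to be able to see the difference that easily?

Yes, that's completely usual. Mini-white is dose dependent, so your homozygous stock, with two copies, makes more pigment than the progeny, which have one. Deep orange against yellowish orange is a typical pairing, and the darkening over the first few days is normal too. Uniformly lighter offspring with no white-eyed flies is just what a homozygous stock should give, and it agrees with your two bands.

The difference can be handy for picking homozygotes by eye, provided you compare flies of the same age and sex, since males are often darker. It only holds within one insertion, because the shade depends heavily on where the transgene landed.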